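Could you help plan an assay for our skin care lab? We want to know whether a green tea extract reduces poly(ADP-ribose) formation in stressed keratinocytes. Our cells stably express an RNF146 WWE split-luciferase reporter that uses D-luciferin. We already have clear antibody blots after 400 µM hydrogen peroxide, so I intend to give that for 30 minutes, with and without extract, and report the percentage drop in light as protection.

Establish a peroxide dose for the reporter first, because 400 µM is probably about ten times too much. Expect useful responses at roughly 12.5–50 µM and suppressed luminescence above that. In the suppressed range, an extract that removes some peroxide could even brighten the wells, reversing your interpretation. Your blots are not subject to this ceiling.

**Prepare two lines.** Pair your sensor with keratinocytes expressing a version that cannot bind poly(ADP-ribose), or PAR, because its N-terminal luciferase fragment carries WWE R163A. Express each fragment pair from one T2A-linked vector to balance their amounts. Seed 96-well plates a day early at 5,000–20,000 cells per well, with about eight replicates.

**Locate the working range.** Alongside vehicle, give doubling concentrations of peroxide from about 3 to 200 µM in your assay medium. This matters because the 50 µM limit comes from one bone cancer line and may differ in skin cells. After 30 minutes, replace the treatment with medium containing 150 µg/mL D-luciferin, wait four minutes and take a single reading.

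**Choose the challenge.** Within each line, calculate fold change = mean treated luminescence / mean vehicle luminescence. Select a concentration below the peak, where the sensor is still rising and the mutant stays near one. If more peroxide gives less light, move down in dose. If no concentration works, try methyl methanesulfonate at a few hundred micromolar to check the sensor.

**Verify the response.** A PARP inhibitor should weaken it, and blocking the PAR-degrading enzyme PARG should strengthen it. Routine wells need no PARG inhibitor. A blank blot at your new dose is no contradiction, since blots are less sensitive.

**Test the extract in both lines.** Include extract alone and extract with peroxide. A smaller sensor response with an unchanged mutant supports reduced PAR. A drop shared by both lines points to interference and cannot be reported as protection.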